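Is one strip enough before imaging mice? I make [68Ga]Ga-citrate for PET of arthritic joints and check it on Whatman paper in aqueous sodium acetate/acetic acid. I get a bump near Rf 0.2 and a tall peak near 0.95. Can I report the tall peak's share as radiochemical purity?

Such traces arise because the scanner records where activity lands, whatever its chemical form. On paper in acetate, free gallium can land at both positions, hiding beneath your product and inflating purity.

Use iTLC-SG with 0.1 M each of sodium acetate and acetic acid. Expect free gallium near Rf 0.1 and citrate near 0.9. Experience varies between labs, so confirm that eluate alone stays near the origin. Purity is the percentage of background- and decay-corrected counts above Rf 0.5. On a second iTLC-SG strip, developed in acid-citrate-dextrose solution A, origin activity measures colloid.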